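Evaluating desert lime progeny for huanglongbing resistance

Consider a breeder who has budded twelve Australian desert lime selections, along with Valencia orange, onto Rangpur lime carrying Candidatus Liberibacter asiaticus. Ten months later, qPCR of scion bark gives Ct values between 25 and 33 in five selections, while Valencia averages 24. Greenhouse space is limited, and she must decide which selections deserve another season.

Bark results cannot settle this choice. A scion on an infected stock may carry bacterial DNA to its tip, occasionally at control levels, yet have negative leaves and noninfectious budwood. The likely reason is that bacteria keep arriving from below and qPCR detects them alive or dead. Sampling higher or demanding a stronger signal therefore does not solve the problem.

The breeder should confirm infection in every rootstock (Ct 34 or less), then apply three tests to the selections and Valencia alike. First, she tests midribs and young flush repeatedly, ideally for two years. Second, she grafts two 3–5 cm pieces of apical budwood onto healthy sweet orange and tests recipient leaves at 12 and 24 months. Last, she cuts each scion to 5 cm above the union and tests new leaves after 30 days, because regrowth draws bacteria upward.

Reproducible leaf infection or transmission like Valencia's warrants rejection. A bark-positive selection that passes all three tests while Valencia turns positive is "apparently resistant, with bacterial DNA in stems." Monitoring continues, since low-level infection remains possible and field resistance is untested.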